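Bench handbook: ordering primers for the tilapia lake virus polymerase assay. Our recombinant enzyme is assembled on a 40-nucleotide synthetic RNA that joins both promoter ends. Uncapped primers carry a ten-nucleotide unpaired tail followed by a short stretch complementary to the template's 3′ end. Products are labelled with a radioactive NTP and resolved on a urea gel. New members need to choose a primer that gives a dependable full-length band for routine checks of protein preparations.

1. Order the tail plus two matching bases. Template base 2 occupies the incoming nucleotide site (+1), and the primer should end opposite it. A third match looks more stable on paper, but the protein keeps base 3 in another pocket.

2. Test ATP and UTP, then add CTP, then use all four NTPs. An overlong overlap can pass the first test and fail the others. CTP matches base 2 and probably displaces a badly seated primer, although this has not been measured directly.

3. If CTP erases a band, check the overlap and shorten it. A suitable primer keeps yielding product as nucleotides are added.

4. Include no-primer and dinucleotide-primed lanes. Expect the first to be empty even with good enzyme. The dinucleotide, complementary to bases 1 and 2, shows whether the preparation is active.

5. Withhold one NTP to confirm the register. Our 12-mer gives a length of 12 plus the last position copied, minus 2. Misincorporation may add about two nucleotides.

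6. Allow for two long bands about ten nucleotides apart in complete reactions. They may reflect stopping at or reading through the bound 5′ hook.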